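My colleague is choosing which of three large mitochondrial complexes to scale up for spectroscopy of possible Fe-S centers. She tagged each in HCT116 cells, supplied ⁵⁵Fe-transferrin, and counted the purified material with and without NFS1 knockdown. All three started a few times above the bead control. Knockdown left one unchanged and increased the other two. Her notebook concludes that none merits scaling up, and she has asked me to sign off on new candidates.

Counts like these combine iron bound within the complex and stray iron carried along on the beads. Removing a core assembly factor such as NFS1 or ISCU2 reduces the first but can inflate the second, because cells sense starvation and flood their mitochondria with iron that probably aggregates. All three candidates could therefore contain clusters, and none should be dropped yet. Subtracting knockdown-matched beads would not reliably rescue the data, and a positive control could be contaminated as well.

She should repeat each purification after silencing the subunits predicted to hold the clusters, covering every site and keeping the tag on a different subunit. She must first verify that lysate ⁵⁵Fe per milligram stays level, then express bead counts per input protein. Complexes whose signal sinks toward that of an unrelated tagged mitochondrial protein deserve spectroscopy, with bait and partner blots showing whether disassembly contributed.

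The evidence for this artifact is slim, and groups disagree. Counting her lysates and control beads with and without NFS1 knockdown will help show whether it applies here.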